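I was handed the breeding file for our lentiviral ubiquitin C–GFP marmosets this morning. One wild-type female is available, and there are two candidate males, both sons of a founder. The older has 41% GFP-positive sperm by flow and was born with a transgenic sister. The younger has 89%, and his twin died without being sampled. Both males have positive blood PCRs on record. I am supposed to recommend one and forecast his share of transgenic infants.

What catches my eye is the twins, one transgenic and one untested. Either could have supplied blood stem cells before birth, so both positive blood tests might belong to a sibling. I have two unconfirmed males, and untreated skin would leave me with the same doubt.

Can the flow data rescue this? No, because a non-carrier can have something like a third of his sperm pass a careful gate. The evidence is slim and the mechanism unproven, so I have no cutoff that clears even the younger male. The whole peak tends to shift, and the percentage mostly tells me how much of it crossed the line. I need DNA from their own cells.

I will grow fibroblasts from skin biopsies, freeze and thaw them, and reculture for at least five days. Then I will amplify GFP with a host-gene control. The older male's sister can serve as my depletion check, since her treated culture should have no SRY once her brother's blood cells are gone.

Meanwhile, I will run PCR on sperm DNA from both candidates beside known positive and negative samples. Germline chimerism has not been ruled out in marmosets, which is another reason to test sperm directly. A male positive in both tissues qualifies. From one negative in both, I expect no transmission. A faint band or a disagreement means repeating with purified sperm, in case immune cells in the semen contributed DNA.

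Only then can I forecast. Any insertions these sons carry are inherited, so I need their number, n. If they are unlinked and hemizygous, 1 − 0.5^n gives half for one and three quarters for two. A mosaic founder would have needed test breeding instead.

I will check the forecast using depleted fibroblasts from the infants. I will also examine GFP in our target tissue separately, because this construct can be silent in carriers. For now, the pairing waits for the PCRs.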